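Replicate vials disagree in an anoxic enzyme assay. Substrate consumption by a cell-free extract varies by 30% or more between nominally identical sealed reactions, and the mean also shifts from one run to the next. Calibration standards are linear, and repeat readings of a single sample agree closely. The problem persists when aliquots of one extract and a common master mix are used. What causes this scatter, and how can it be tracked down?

Variable oxygen contamination is the likeliest cause. Each vial retains or admits a different amount, which can consume reductant or inactivate the enzyme. Just 0.1% oxygen in 10 mL of headspace is about 400 nmol.

Work through the possibilities in this order, with five or six vials per condition:

1. Compare your usual setup with vials given fresh, deoxygenated butyl stoppers, five vacuum and inert gas cycles, and additions by flushed gastight syringe. Spike a third, equally careful set with 100 µL of air. Tighter replicates with care and a shifted rate with air implicate oxygen.
2. Check extract delivery, since active particles can settle even in a common stock. Mix before each withdrawal and measure protein in the finished reactions. If it tracks activity, dispense larger volumes of a well-mixed dilution.
3. Plot activity against preparation order and incubator position. Trends suggest extract ageing or uneven timing, temperature, shaking or light. Use a fresh aliquot per run, stagger starts and stops equally, and wrap vials in foil.
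4. Try new or acid-washed vials to exclude inhibitory residues.

Also check how much substrate is consumed. At 10% conversion, a 3% dosing or sampling error becomes 30% scatter. If that describes your assay, start there: take a time zero from every vial and fit a slope through four or five points.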